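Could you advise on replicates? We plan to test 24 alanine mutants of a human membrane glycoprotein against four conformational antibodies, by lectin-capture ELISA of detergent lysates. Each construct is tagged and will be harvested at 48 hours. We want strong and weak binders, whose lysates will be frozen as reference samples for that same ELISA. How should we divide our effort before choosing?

You are judging mutants after a single kind of preparation, which can mislead when the verdict is carried over to protein in another state. Mutants that bind well in lysates can look misfolded in fixed cells, for reasons still unknown, so ELISA alone can't establish that a fold tolerates substitution.

Your verdict isn't being carried anywhere, though. The samples will be used solubilized and lectin-captured, exactly as you test them, and ELISA measures that behaviour directly.

Put all the effort into ELISA. Titrate lysate and antibodies into the linear range on wild type, then run three independent transfections in duplicate wells, using aliquots frozen as the references will be. Calculate binding as 100 × (mutant − mock)/(wild type − mock), and choose the most reproducible strong and weak binders.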